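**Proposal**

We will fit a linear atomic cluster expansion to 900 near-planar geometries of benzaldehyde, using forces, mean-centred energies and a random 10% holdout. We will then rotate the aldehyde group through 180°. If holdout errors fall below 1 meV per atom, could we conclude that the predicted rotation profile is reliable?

**Review**

No score would show that, given the untested baseline. Free terms can conceal a wrongly fixed one while matching the data. NMR fits of fat with one set decay shape per phase report nonexistent crystals, probably through such compensation.

Your baseline equates free atoms with bound benzaldehyde, because the interactions vanish on separation. Probably for lack of a binding well, such fits can descend where an unsampled barrier should rise. You could publish a false perpendicular minimum with excellent holdout errors.

Since the reference affects even intact torsions, please fix the one-body terms to isolated C, H and O energies, using ground spin states and your training settings. Omit any intercept, accept slightly higher holdout errors, and base the reliability claim on a reference rotation scan.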